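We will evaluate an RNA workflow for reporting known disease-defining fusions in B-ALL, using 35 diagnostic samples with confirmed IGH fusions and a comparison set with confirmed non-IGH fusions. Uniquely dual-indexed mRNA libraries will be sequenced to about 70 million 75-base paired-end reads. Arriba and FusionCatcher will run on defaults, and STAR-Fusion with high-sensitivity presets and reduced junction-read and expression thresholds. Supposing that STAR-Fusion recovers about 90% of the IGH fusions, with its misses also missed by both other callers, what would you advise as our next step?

Let's imagine that the workflow later gives a wrong report despite a clean evaluation, and trace it back. Could our relaxed filters have invented a fusion? They will admit more weak chimeras, but an artefact must hit a recognised disease-defining gene pair to be reported. Unique dual indexes largely remove index hopping, and our comparison set would expose recurrent false calls. Lower thresholds also mostly add candidates, so genuine non-IGH fusions should survive. Neither failure looks likely.

What our controls cannot show is why a sample was missed. IGH rearrangements often work by placing an enhancer beside an oncogene, so they may yield little or no chimeric mRNA. Repeats at IGH and DUX4 can also defeat alignment. With three callers missing the same three or four cases, scarce or unmappable evidence is more plausible than one overly strict filter.

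So we should keep these settings and examine those cases directly, looking for soft-clipped reads, discordant pairs and overexpression of the known partner, alongside blast fraction and the original diagnostic evidence. Further loosening or a fourth caller is unlikely to help much. Provided the comparison set retains its fusions without false reportable calls, we can lock the workflow for independent validation, sending unresolved negative cases for FISH or DNA testing.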